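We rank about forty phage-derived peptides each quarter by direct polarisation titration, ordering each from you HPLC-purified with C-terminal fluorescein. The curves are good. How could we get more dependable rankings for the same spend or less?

I'd switch to competition polarisation, with one purified fluorescent tracer and forty unlabelled peptides. Direct titrations can give excellent curves yet misrank peptides, because the dye contributes differently to each one's binding. Even at the end that was fused to phage, a dye can make a tight binder look weak, though how often is unclear. Competition removes that bias and saves forty labelling charges.

Order the panel at small scale, crude or desalted with mass confirmation, and with amidated C-termini if they were displayed as N-terminal fusions. Then reorder the best five to eight purified for the final ranking. Crude peptide content varies, so treat differences below about threefold as ties. If you need a fine ranking of all forty, or the peptides are disulfide-cyclised, buy them purified but unlabelled.

Use one of your existing tight binders as the tracer, at around 5 to 10 nM, with enough protein to bind 50 to 70% of it. Run twelve-point, threefold competitor dilutions in duplicate on two days, with the unlabelled tracer sequence on every plate as a reference. Measure stock concentrations by A280 where there is Trp or Tyr, since concentration errors now go straight into the ranking.

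Peptides much tighter than the tracer will bunch together and need a tighter tracer or SPR. Those binding another site will be missed, so check interesting non-competitors by SPR or direct titration, trying the dye at each end before calling them weak. Before switching fully, try six from last quarter spanning your affinity range. Include weak ones that were the sole members of their sequence families, in case the dye hid a good binder.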